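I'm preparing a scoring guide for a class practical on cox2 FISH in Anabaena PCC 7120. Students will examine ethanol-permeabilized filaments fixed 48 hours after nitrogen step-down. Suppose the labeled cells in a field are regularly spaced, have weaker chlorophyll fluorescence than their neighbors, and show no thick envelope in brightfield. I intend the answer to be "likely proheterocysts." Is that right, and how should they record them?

Yes, that answer fits. The label becomes a mistake when it is assigned merely because a cell gives FISH signal late in the course. With this preparation, heterocysts label until about 20 hours, go blank at 24 and label again at 48, and the late positives include thick-walled cells that look mature. Calling all of those proheterocysts would throw away useful observations.

The cells you describe lack a thick envelope. Their reduced pigment points to differentiation, and their spacing fits the usual heterocyst pattern. You would reach the same identification with the probe channel switched off. The culture's age is no objection, as growing filaments continue to form new heterocysts between existing ones.

Have students locate the dim cells in the chlorophyll image, check each outline in brightfield, and write down the stage. They can then add the cox2 intensity relative to a no-probe slide. Keep "likely proheterocysts" as the answer, and count these cells in the developing group.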